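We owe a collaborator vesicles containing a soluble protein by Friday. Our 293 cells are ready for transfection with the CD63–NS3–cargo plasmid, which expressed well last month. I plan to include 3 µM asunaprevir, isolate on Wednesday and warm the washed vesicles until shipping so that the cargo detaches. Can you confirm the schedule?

That schedule would ship tethered protein labeled as soluble. Cargo loaded under asunaprevir stays almost entirely attached, and warming purified vesicles for up to 72 hours frees essentially no more. Omit the drug, because uninhibited NS3 appears slow enough to allow both packaging and release during production. Harvest at 48 hours, isolate at 4°C and freeze at −80°C. The evidence covers only Cre in one cell line, so before shipping, blot for your cargo beside a small inhibited control and compare free/(free + fusion) and free signal per particle.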